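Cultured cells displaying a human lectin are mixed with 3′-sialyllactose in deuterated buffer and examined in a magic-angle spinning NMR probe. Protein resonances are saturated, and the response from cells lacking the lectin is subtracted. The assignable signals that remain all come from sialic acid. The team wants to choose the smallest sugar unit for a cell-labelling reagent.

Choosing sialic acid now could discard an essential galactose. On cells, as in solution, saturation reaches nonexchangeable protons within about 5 Å of the protein. Hydroxyl contacts thus escape direct detection, and overlapped protons cannot be read. It follows that galactose could provide around 30% of the contact surface with even its linkage proton silent. Since silence cannot establish dispensability, remove the neighbour using 2-O-methyl-α-Neu5Ac and reposition it using 6′-sialyllactose. Compare both with the parent under identical conditions. Three binders mean that sialic acid suffices, while binding by the parent alone implicates galactose and its linkage.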